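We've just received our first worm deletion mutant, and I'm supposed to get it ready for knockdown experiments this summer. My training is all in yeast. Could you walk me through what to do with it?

Grow it at 20°C on NGM seeded with OP50, alongside wild-type N2, transferring a few hermaphrodites every three or four days. They self-fertilize. Confirm the deletion by PCR, and check WormBase, since lethal or sterile alleles need a balancer. Freeze freshly starved L1s in 15% final glycerol freezing buffer, cooling slowly to −80°C, and test-thaw a vial.

Next, outcross four to six times to reduce background mutations, allowing about two months. Cross N2 males to mutant L4s, backcross carrier males to N2, and finally self carriers to recover several homozygous lines, genotyping throughout. Freeze again.

Before summer, pilot feeding RNAi in your lines and N2 using HT115 on NGM with 1 mM IPTG and 25 µg/ml carbenicillin. Empty vector shows whether the mutant tolerates this different food, and unc-22 should cause twitching. Start from bleached eggs, since HT115 can expose leftover background mutations that even a little OP50 masks. Choose a line that grows like an independent allele on empty vector.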